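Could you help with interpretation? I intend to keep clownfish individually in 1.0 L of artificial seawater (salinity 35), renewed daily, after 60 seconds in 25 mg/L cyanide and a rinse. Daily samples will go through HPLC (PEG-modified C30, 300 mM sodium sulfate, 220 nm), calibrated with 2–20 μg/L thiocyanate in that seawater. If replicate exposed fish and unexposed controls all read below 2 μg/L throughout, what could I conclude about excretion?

I first wonder whether the salt mix could hide thiocyanate, since iron(III) binds it. That complex is weak and favoured in acid, however. At seawater pH, trace iron is hydrolysed, precipitated or chelated, leaving far too little free to bind an appreciable share. Magnesium and calcium pair with thiocyanate only weakly. The sulfate eluent should not destroy it, and calibration in the same seawater already includes any effects of these ions on the peak.

Next I consider the day spent in the vessel. Thiocyanate is not volatile at this pH, sticks little to ordinary containers and meets no added oxidant. Microbes could consume it, but they would need to remove most of it daily to conceal substantial excretion, which seems unlikely in freshly renewed artificial seawater. A spike held for 24 hours in used fish water would check this. The rinse discards only what is released in those first moments, while daily renewal prevents accumulation across days.

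I would conclude that these fish released no quantifiable thiocyanate, meaning less than about 2 µg per fish per day over the sampled period, and that this water test did not reveal their exposure. Smaller releases, or thiocyanate formed and retained in the body, remain possible.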